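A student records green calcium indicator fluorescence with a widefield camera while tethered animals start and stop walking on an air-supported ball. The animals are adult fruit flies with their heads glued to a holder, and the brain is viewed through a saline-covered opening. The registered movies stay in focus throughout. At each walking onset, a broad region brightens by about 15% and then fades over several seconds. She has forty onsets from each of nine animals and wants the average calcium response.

A camera records emitted fluorescence multiplied by the fraction of light that survives the trip in and out. Write F = S × T, where S is the indicator's output and T is transmission. For small changes, ΔF/F ≈ ΔS/S + ΔT/T.

In a mouse imaged through cleared skull, hemoglobin makes T change when running begins. Even calcium-insensitive GFP can then brighten quickly and dim slowly, and a 405 nm reference may not cancel this. Isolating ΔS/S there requires matched GFP animals.

These animals, however, are fruit flies. They deliver oxygen through tracheae and have no vessels full of red cells over the brain. The blood contribution to ΔT/T is therefore absent, and with the images registered and in focus, ΔF/F ≈ ΔS/S.

The ordinary analysis is appropriate. Subtract the camera background, take F0 as the mean over the still period before each onset, and compute (F − F0)/F0. Average onsets within each fly, then report the mean and confidence interval across the nine flies. She can read the result as a calcium response associated with walking, with no hemodynamic correction.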